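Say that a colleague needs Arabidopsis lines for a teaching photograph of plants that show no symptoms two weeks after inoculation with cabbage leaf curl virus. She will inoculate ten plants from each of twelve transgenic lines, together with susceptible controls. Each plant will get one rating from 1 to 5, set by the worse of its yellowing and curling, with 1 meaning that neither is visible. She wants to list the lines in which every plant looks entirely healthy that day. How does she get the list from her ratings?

Start with how a rating arises. A plant has some degree of yellowing, Y, and some degree of curling, C. Each runs from 1 for absent to 5 for severe almost throughout. The observer writes down the worse of them:

S = max(Y, C).

This loses information when S is above 1. A green, curled plant with Y = 1 and C = 3 receives the same rating as one with Y = 3 and C = 3. The loss matters when the question is whether a gene gives any resistance, since a transgene can reduce yellowing and viral DNA while curling persists.

Your colleague, however, is asking only which plants have no symptoms. Neither Y nor C can be below 1, so:

S = 1 exactly when Y = 1 and C = 1.

The single rating therefore holds everything she needs. A curled green plant is unsuitable for her photograph, and so is a flat yellow one. Both are correctly excluded.

The same reasoning extends to a line. Let n be the number of plants rated and k the number with S = 1. The symptom-free fraction is k/n, and every plant looks healthy exactly when k = n.

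Her procedure follows directly.

1. Grow and inoculate the lines and susceptible controls together, as planned.

2. On day 14, with the controls showing disease as usual, give each plant its single rating.

3. Count the plants rated 1 in each line, and divide by the number rated.

4. Keep each line whose fraction is 1, which here means ten plants out of ten. Any rating of 2 or more removes the line, whichever symptom produced it.

She should use the combined scale as it stands and photograph the lines that remain on the list.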